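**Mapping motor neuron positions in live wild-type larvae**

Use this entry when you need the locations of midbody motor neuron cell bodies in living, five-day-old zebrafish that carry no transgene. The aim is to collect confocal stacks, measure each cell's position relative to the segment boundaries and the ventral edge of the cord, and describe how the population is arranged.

1. **Choose Rhod-2 AM.** Its reportedly weak activity signals do not matter for anatomy, and its coverage is known for this age and region.
2. **Dissolve 50 µg in 20 µL of 1:4 Pluronic F-127:DMSO.** This makes a 0.25% stock and helps the dye disperse in saline.
3. **Anesthetize, and remove only the midbody skin on both sides.** This is the key step. Motor neurons load with the muscle in place, so uncovering the nerves is demanding work you can omit.
4. **Bathe for one hour at 1:50.** This exposure, at 50 µg/mL, is sufficient to label most nearby motor neurons.
5. **Wash thoroughly in zebrafish Ringer's solution.** Rinsing clears free dye before imaging.
6. **Collect stacks within the skinned region.** Expect to see roughly 85% of motor neurons there, so an isolated gap may be an unlabeled cell. About 5% of labeled cells will be off target, so give little weight to a lone outlier.
7. **Repeat in several larvae.** Build the final map from the positional patterns that recur across animals.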